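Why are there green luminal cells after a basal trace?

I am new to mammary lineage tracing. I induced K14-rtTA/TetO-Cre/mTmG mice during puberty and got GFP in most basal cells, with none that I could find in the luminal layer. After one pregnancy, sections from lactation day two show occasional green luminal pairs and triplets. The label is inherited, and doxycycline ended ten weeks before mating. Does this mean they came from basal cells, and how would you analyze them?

The leading explanation is that they switched on GFP themselves. K14-rtTA/TetO-Cre can leak in luminal cells during pregnancy without doxycycline. Your argument assumes recombination ended with the pulse, and neither clean virgin tissue nor a long wait guarantees that. Negative K14 staining would not help, since transient Cre marks a cell for life. Leak could explain every clone you describe.

1. Start with the decisive control. Take females with all three transgenes that have never had doxycycline, and collect them on day two of their first lactation. Evidence for this leak is sparse and its mechanism is unknown, so measure it in your colony. Each driver you use needs its own control.

2. In both groups, count luminal clones per amount of epithelium, and note clone sizes and the labeled share of luminal cells. With each mouse as one replicate, calculate excess = induced mean − never-induced mean. Only that excess is attributable to induction, and even it could come from rare luminal cells marked during puberty.

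3. Inspect the basal cells beside each clone. If none are green, recombination within the luminal lineage is favored. Green neighbors tell you little, because most of your basal layer is labeled anyway.

4. If an excess remains, run the trace in reverse. Label almost all luminal cells, for example with K8-rtTA, and follow the labeled fraction through pregnancy, scoring ducts and alveoli separately. Input from unlabeled basal cells would dilute it, whereas in normal glands you should expect it to hold steady. If it drops, rule out expansion of luminal cells that escaped labeling.

For now, report that the clones probably reflect doxycycline-independent recombination in luminal cells during pregnancy and do not establish basal origin. Basal cells can make luminal cells after transplantation or luminal ablation, but your sections do not yet show that they did so here.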